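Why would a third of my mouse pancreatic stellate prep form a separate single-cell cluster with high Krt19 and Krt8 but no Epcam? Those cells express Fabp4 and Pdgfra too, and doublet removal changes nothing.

They're most likely mesothelial cells from the pancreatic surface, which express Krt19 and Krt8 without Epcam, and can share Pdgfra and Fabp4 with stellate cells. Your existing data should separate three possibilities.

1. Mesothelium will show Msln, Upk1b, Upk3b, Lrrn4 and Wt1 together, with little Dpt or Ly6a (SCA1). It can co-purify with stellate cells, probably because their density is similar, and expand in culture, so a third is plausible. Trimming off mesentery and fat more thoroughly and sequencing sooner after isolation may help.
2. A real keratin-expressing stellate or fibroblast state would lack those mesothelial markers, with Dpt and Ly6a at levels like your main cluster. It should recur across mice, and I'd want tissue staining before naming it.
3. Ambient RNA can create a mixed profile that survives doublet removal. Look for Fabp4 and the keratins in empty droplets and immune cells, then run SoupX or CellBender and recluster. It rarely creates a whole cluster unless those cells have very low counts.

Plot the mesothelial genes and Dpt first. If the cluster is clearly mesothelial, label it and set it aside before reclustering the stellate cells. If it's ambiguous, stain pancreas sections for KRT19, WT1 and PDGFRα, and see whether the keratin-positive, non-ductal cells lie on the surface or between acini.

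For cleaner preps, sort fresh cells on SCA1 as well as retinoid autofluorescence, because mesothelial cells escape EPCAM depletion and many probably pass the retinoid gate. Exclude F4/80, CD45 and CD31 too, since some leukocytes and endothelium carry SCA1. Then check by qPCR that Msln and Upk1b fall sharply while Dpt is retained, and compare Acta2 with unsorted cells, as sorting may activate them.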